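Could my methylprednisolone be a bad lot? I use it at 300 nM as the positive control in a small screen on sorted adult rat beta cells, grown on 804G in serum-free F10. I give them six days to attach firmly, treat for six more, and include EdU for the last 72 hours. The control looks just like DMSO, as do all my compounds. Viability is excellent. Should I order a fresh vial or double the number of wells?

**Best answer:** Shorten the attachment period before you buy anything. By day 6, these cells can lose their proliferative response to glucocorticoids while looking perfectly healthy, and doubling the wells will not restore it. Record this run as inconclusive because dosing began on day 6, and keep your compounds on the list.

Next time, dose the day after plating, or by day 3 at the latest. You can keep your day 12 readout by replacing medium and drug every three days and adding 10 µM EdU on days 9–12. Sustained treatment goes on drawing cells into division for about two weeks, so you will not use up the effect. Count live cells at baseline and at the end as well, since EdU alone does not prove growth.

The window rests on limited evidence, so test it by dividing one preparation between treatment on days 1–7 and days 6–12. Label each for its final 72 hours alongside same-age DMSO wells. If only the early group responds, timing was responsible. If both fail, examine the dose, glucose and EdU detection.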